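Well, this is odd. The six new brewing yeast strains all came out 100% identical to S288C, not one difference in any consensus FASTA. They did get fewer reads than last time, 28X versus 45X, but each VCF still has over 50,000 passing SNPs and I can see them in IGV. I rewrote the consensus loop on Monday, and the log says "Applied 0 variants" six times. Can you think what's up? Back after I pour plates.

The new loop is almost certainly giving bcftools consensus nothing it can apply, so it writes the reference back out. Your 28X is plenty, and the calls shouldn't need redoing.

My first suspect is a chromosome name mismatch, if Monday's version points to a different copy of S288C. The same chromosome can be chrI, I or NC_001133.9, and IGV often resolves these aliases while bcftools does not. Compare grep '>' ref.fa with bcftools index -s strain.vcf.gz. If the names differ, use the exact FASTA you mapped against.

Next is an include or exclude expression that rejects everything. For example, -i 'FILTER="PASS"' matches nothing if your passing records actually have a dot in that column. Run bcftools view -H with the same expression and count the lines. If you get zero, correct or remove it.

Otherwise, look at which file and sample the loop selects. A stale variable could point to an empty intermediate VCF, or -s could select a sample with only reference or missing genotypes. Run the loop with bash -x to see the expanded commands, and check sample names with bcftools query -l. If the VCFs were regenerated, refresh their indexes with bcftools index -f.

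The quickest way to split these is to run one strain by hand, using the mapping reference and the VCF you viewed in IGV: bcftools consensus -f ref.fa -s NAME -H A strain.vcf.gz > test.fa. If that applies tens of thousands of variants, swap in the loop's paths and options one at a time until it drops to zero. A diff against the old loop may be quicker still.

For the real run, choose deliberately how to handle heterozygous sites, since brewing strains are often heterozygous and polyploid. Use -H I for IUPAC codes, because -H A takes the alternate allele. Also pass a BED of low coverage regions with -m so they don't masquerade as S288C, and make the loop stop whenever it sees "Applied 0 variants".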